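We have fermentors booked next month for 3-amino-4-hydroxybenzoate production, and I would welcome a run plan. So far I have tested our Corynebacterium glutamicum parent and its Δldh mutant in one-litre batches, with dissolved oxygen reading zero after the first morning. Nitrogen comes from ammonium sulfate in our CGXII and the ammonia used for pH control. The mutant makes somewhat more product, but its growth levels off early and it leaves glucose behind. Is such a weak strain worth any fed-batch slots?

Curves like these arise from the strain and the medium together. Your parent secretes lactate and receives ammonia in return, whereas the mutant triggers little dosing. Your CGXII also lacks urea, a source of both nitrogen and CO2. Either might matter, so neither a redox argument nor sufficient ammonium shows that the weak growth is permanent.

Keep the mutant, since both its titre and its titre per gram of dry cells favour it.

Spend the first slots on replicated batches of each strain, with and without filter-sterilised urea at 5 g/L. Leave ammonium sulfate unchanged, fix agitation, airflow and volume, and be ready to correct rising pH with acid. Log ammonia use and residual ammonium. Growth and glucose uptake may return to around parental levels, although the evidence is slim enough that you need these controls.

If they do, use the remaining slots for both strains in fed-batch with urea. Select on titre, yield and volumetric productivity. Expect the mutant's per-cell lead to shrink, and check for extra succinate and acetate.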